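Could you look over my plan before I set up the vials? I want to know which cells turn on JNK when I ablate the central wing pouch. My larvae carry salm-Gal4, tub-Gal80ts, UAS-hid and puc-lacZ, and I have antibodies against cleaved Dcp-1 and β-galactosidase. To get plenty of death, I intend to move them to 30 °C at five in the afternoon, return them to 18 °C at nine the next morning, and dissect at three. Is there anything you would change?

I would cut that 16 h pulse to 6 h. Cells deep in apoptosis lose puc-lacZ signal, so your overnight shift could make the response look exclusive to survivors. A smaller wound is worth accepting to see the dying cells respond.

Rear the larvae at 18 °C, move them to 30 °C at seven in the morning, return them at one, and dissect at seven that evening. Don't skip the afternoon of recovery, because the reporter trails caspase by hours. Fix one batch at one o'clock as an early reference, and take siblings without hid through both shifts.

The timing rests on qualitative imaging with ptc-Gal4, so for your driver, first sample 0, 6, 12 and 24 h of recovery. Dcp-1 staining without reporter induction calls for a longer recovery. Widespread death with reporter only in survivors calls for a shorter pulse.

Finally, add UAS-GFP and score it separately from Dcp-1. A labeled survivor within the GFP domain may be reacting to its own Hid, so it does not demonstrate a signal from dying neighbors.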